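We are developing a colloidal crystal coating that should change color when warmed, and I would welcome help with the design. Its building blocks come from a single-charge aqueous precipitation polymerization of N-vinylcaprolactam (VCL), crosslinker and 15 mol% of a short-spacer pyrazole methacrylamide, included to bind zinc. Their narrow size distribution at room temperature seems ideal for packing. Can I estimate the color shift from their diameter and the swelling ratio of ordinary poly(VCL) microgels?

That estimate could promise a large color shift from particles that never shrink. When a rapidly polymerizing monomer has hydrophobic pyrazoles close to its backbone, VCL may go unincorporated. Your recipe can produce nearly pure comonomer beads with excellent uniformity.

Establish composition first, using zinc-free particles. Put m grams of dialyzed, dried beads in deuterated chloroform with a measured amount of benzyl benzoate. By proton NMR, divide a separate pyrazole peak's area per proton by the standard's area per proton. Multiplying by standard moles gives comonomer moles, n. If M is the comonomer molar mass and crosslinker is ignored, its fraction is n/[n + (m − nM)/139.2].

Use your own diameters at 20 and 50 °C in the optical model. Should they coincide and poly(VCL) resonances be missing, change to a long-spacer pyrazole methacrylate. Holding back the present comonomer until about three minutes after initiation also helps, though incompletely. Only a handful of monomers support this guidance, so verify composition and roundness again before casting films.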